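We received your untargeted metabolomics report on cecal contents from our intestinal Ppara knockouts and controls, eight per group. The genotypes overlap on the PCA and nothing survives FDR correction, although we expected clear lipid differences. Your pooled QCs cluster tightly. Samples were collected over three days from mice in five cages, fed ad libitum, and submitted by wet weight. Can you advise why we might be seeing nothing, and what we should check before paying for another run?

The likeliest explanation is that any genotype effect in cecal contents is small relative to variation from diet and microbes. PPARα acts within the epithelium, mainly in the small intestine, and its loss often shows most clearly after fasting or a fat challenge. Tight pooled QCs argue against instrument variability, so rerunning these samples is unlikely to help.

Cage and collection effects come next. Cohousing can blur microbial differences, while separate housing leaves you with effectively five replicates. Color the PCA by cage, day, time of collection and sex, then model genotype with cage and day included where the design permits. Water content also adds noise to wet weights, so try probabilistic quotient normalization. Neither step needs new samples.

Check coverage too, because a polar extraction misses many lipids. Look at whether fatty acids, acylcarnitines and bile acids were detected, and examine their effect sizes by class, since eight per group gives little power across thousands of features.

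Before spending more, confirm Ppara deletion and measure Acox1, Hmgcs2 and Fabp1 in small intestinal epithelium. If these differ, we would suggest targeted lipidomics on that tissue and plasma, collected at one time of day from several cages per group. If they don't despite good deletion, pilot an overnight fast, high-fat diet or PPARα agonist first.

When confirming deletion, note that some Villin-Cre lines can leave normal patches that may mask changes in gut contents. This varies by allele and colony, so check sections with a validated antibody or floxed-exon probe, as a deletion PCR band cannot show completeness.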